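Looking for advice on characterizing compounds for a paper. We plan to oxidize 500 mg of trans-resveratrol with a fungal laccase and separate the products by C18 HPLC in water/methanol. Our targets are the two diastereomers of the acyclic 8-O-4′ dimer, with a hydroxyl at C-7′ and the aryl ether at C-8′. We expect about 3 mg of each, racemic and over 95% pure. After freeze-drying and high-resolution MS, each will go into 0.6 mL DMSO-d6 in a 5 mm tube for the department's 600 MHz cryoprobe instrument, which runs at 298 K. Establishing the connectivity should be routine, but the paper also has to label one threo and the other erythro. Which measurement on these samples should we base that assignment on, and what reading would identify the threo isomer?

My first thought is the H-7′ to H-8′ coupling, typically about 7 to 8 Hz for threo and 3 to 5 Hz for erythro. But that rule reports conformation. It relies largely on the 7′ hydroxyl hydrogen bonding to the ether oxygen, which favors anti protons in threo and gauche protons in erythro.

Would that hold in these tubes? DMSO is a strong hydrogen bond acceptor and competes for that very hydroxyl. Other rotamers can then contribute, so the two couplings risk converging or even changing order. DMSO also slows hydroxyl exchange, adding a splitting to H-7′. A drop of D2O would remove the splitting without restoring the conformational preference. NOEs and carbon to proton couplings would be averaged over the same rotamers.

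The other conditions worry me less. Enantiomers give identical spectra here, 3 mg is ample for a cryoprobe, and minor impurities should not hide the signals. Residual water or methanol would matter mainly in a solvent where the internal hydrogen bond survives.

Could I just use chloroform? With five free phenols, these dimers are unlikely to dissolve adequately, and adding methanol or acetone brings the competition back. An acetonide would lock a conventional lignan, but this skeleton lacks the second aliphatic hydroxyl. Methylating the phenols, however, should give chloroform solubility while leaving both stereocenters and the alcohol intact.

I would therefore use DMSO for connectivity only. Before dissolving the samples, I would reserve about 1 mg of each, methylate the phenols with methyl iodide and potassium carbonate, and measure J(7′,8′) in dry CDCl3. Threo is the isomer with the larger coupling there, about 7 to 8 Hz against 3 to 5 Hz. I am fairly confident of that assignment, provided the 7′ hydroxyl remains free and the pair gives clearly separated values.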